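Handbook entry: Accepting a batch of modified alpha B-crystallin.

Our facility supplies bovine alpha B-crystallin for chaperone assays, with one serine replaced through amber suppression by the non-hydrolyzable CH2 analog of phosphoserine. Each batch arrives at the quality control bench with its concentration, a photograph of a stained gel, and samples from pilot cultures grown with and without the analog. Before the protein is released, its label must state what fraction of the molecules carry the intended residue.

Use a short Phos-tag SDS-PAGE run. Although the phosphonate's higher second pKa suggests an intermediate shift, the analog can migrate much more slowly than either phosphoserine or serine.

1. Make serine, phosphoserine and analog standards of this protein in E. coli. The expected order rests on limited evidence, so standards must settle it for each protein and gel chemistry.
2. Load them beside the batch and both pilot samples. Full-length protein can form without analog, so yield proves little. Include wild-type protein from the same host, since any native phosphorylation can add bands.
3. Start with an 8% Phos-tag gel at 25 mA for about 100–120 minutes, then adopt the shortest time giving a compact, well-separated analog band. This step matters most, because longer runs can diffuse that band and make a good batch look poor. If it smears, cut the time first.
4. Leave serine and phosphoserine unresolved, since both count as lacking analog. Use a second, longer gel if someone needs them distinguished.
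5. Blot the whole resolving gel, because trimming could discard the product. Score the high band that aligns with the analog standard and is missing without analog.
6. Record upper / (upper + lower) from the band intensities as the incorporated fraction. Titrate the analog in pilot cultures to see whether supply is limiting, but expect some lower band to persist.
7. Run the same samples on ordinary SDS-PAGE. The bands should merge, which argues against a size difference.
8. Confirm the residue by tandem mass spectrometry, searching for analog, phosphoserine, serine and glutamine. Dephosphorylation can leave serine, while near-cognate amber readthrough can insert glutamine, especially if a mutant release factor weakens termination.

Do not apply these expectations to other phosphonate analogs without checking them separately.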